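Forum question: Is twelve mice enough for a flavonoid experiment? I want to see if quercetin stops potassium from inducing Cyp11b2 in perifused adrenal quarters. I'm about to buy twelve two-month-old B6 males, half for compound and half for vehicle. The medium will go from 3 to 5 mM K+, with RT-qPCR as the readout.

Best answer: Six per treatment is workable, but buy females. At 5 mM, male adrenal quarters show no detectable induction, so quercetin would have nothing to block and you might wrongly write it off. Female quarters roughly double the message in 90 minutes. Nobody knows why they differ. More potassium or more time might work for males, but neither is an established fix.

Budget for a trial without compound, too. From each mouse, stimulate one adrenal and hold the other at 3 mM. Take Cyp11b2 Ct minus reference Ct for each gland, subtract the control value from the stimulated value, and convert that ΔΔCt with 2^(−ΔΔCt). You're hoping for something near 2. The spread will tell you whether six is enough for the inhibition you want to detect.

In the real run, start quercetin or vehicle an hour before stimulation and keep it flowing. Add a 10 nM tacrolimus group as your fully inhibited comparison.

So change the order to females, and leave the quercetin on the shelf until you've seen them respond.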